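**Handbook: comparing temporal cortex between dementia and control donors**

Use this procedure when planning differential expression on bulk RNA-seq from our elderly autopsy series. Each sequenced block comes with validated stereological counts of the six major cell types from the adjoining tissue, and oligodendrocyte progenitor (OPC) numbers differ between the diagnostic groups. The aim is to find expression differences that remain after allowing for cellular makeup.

1. Confirm that composition comes from the stereology records. OPC adjustment is unreliable in aged cortex when it rests on BRETIGEA's bulk markers, which scarcely correlate. Counted cells do not depend on those markers.
2. Match each library to its adjoining block, so that the counts describe the tissue sequenced.
3. Retain the OPC counts, because a real group difference in cell numbers could otherwise pass for altered gene regulation.
4. Fit expression against diagnosis, the usual covariates and the counts for all six types.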